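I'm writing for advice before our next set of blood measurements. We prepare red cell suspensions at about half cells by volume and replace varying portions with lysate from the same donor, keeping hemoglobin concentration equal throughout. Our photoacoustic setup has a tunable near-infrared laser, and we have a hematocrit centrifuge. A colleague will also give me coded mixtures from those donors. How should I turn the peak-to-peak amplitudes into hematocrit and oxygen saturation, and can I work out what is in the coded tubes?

Measure an unlysed reference for every donor, and read each tube's fractional drop in apparent hemoglobin as its lysed fraction. Matching hemoglobin concentrations would seem to guarantee matching signals, but in such dense suspensions the near-infrared amplitude declines almost linearly with lysis. Lyse a fifth of the cells and you should lose roughly a fifth of the apparent hemoglobin. Without the reference, that would look just like a sample that began with fewer cells.

1. Spin an aliquot of each reference to obtain its hematocrit, H0.
2. Blend the reference with a fully lysed, clarified portion of itself to make standards spanning 0–30% lysis. Assay their total hemoglobin, since any thrown away with the debris would also weaken the signal.
3. Tune to 700 and 905 nm. Substitute 1000 for 905 nm if saturation matters more to you than lysis.
4. Hold the geometry constant, and divide every amplitude by incident fluence and gain.
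5. Using the extinction coefficients, solve P(λ) = εHb(λ)·a + εHbO2(λ)·b at the two wavelengths. Apparent hemoglobin is T = a + b, and saturation is b/T.
6. Taking T0 from the reference, compute intact hematocrit as H0·T/T0 and lysed fraction as 1 − T/T0.
7. Fit the standards' estimates against their known lysis, then correct the coded tubes with that curve. Raw values can run ten points high or more toward the top of the range.

Your hematocrits should agree with spun values within about 10% up to roughly 15% lysis. Saturation should shift only a few points with lysis because it is a ratio, but check it separately, as it can sit 10–20 points below spectrophotometry on diluted blood.

This approach has had little testing and no validation in vivo. Run replicates to learn the smallest loss you can detect before declaring any coded tube undamaged.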